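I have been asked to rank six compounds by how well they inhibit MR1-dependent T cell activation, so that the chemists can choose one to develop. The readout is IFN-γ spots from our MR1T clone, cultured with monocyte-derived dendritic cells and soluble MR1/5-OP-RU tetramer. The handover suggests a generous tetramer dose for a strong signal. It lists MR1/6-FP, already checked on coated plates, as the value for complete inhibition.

MR1/6-FP that is silent on plastic can activate a clone when dendritic cells receive high concentrations. My reference for complete inhibition could therefore contain a response, distorting the percentages I give the chemists. This is known from only one clone, so I need to check ours.

I'll first titrate both tetramers in parallel with dendritic cells, from well below 0.1 pM through the suggested dose, watching for a late control upturn. Both cell types without reagent will define background. I'll screen where 5-OP-RU is clearly active but unsaturated and 6-FP matches that background.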